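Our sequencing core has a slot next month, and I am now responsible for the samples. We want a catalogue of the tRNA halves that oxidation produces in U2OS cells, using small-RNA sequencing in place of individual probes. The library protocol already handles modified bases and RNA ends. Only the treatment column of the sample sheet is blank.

Reads cannot reveal what caused a cut, so my treatments must. I will sequence cells given vehicle or 100 µM menadione for 2 hours, each with and without 5 mM N-acetylcysteine, and catalogue the induced halves that this antioxidant removes.

Menadione both frees RNases from RNH1 and oxidatively blocks the RTCB ligase. Peroxide just blocks RTCB, yielding little. Arsenite just frees RNases, and its cleavage, unlike menadione's, survives N-acetylcysteine, so I could mislabel an entire catalogue. Experience elsewhere is mixed, so I will verify rescue by northern before making libraries.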